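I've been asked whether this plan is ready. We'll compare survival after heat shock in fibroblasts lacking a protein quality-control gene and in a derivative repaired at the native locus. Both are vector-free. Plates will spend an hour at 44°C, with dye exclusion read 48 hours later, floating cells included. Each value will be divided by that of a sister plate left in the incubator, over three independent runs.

I'm comparing ratios between a fragile line and a robust one, so what happens to the denominators? A reference treatment that does its own damage cancels part of the damage under study. In transfection assays, cells like these can die from expressing a supposedly harmless control protein, which makes the knockout look tougher and the rescue weaker.

But that needs a control that imposes some burden. These sister plates get no plasmid, reagent or solvent, and neither line makes a vector's marker protein. They are already the untouched baseline. I'll approve the plan, and divide heated by unheated viability within each line as proposed.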